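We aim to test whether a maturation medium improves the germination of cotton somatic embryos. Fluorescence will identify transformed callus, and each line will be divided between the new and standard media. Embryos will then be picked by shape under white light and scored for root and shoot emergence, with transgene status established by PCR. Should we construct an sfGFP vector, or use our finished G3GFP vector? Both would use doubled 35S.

Insertion sites might be expected to confound germination, but every line appears on both media.

A marker chosen early will here be carried through differentiation, during which visibility can change and bias any later decision that rests on it. G3GFP is such a case: it rivals sfGFP in cotton callus but pales in embryos, for unknown reasons, while sfGFP stays bright from the same promoter. Anyone picking embryos by their glow could lose real transformants.

Your embryos may well fade too. However, fluorescence has finished its job at the callus stage, when both variants are strong. Picking, scoring and genotyping are all independent of it, so fading cannot shift either germination rate. Go ahead with the finished G3GFP vector.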